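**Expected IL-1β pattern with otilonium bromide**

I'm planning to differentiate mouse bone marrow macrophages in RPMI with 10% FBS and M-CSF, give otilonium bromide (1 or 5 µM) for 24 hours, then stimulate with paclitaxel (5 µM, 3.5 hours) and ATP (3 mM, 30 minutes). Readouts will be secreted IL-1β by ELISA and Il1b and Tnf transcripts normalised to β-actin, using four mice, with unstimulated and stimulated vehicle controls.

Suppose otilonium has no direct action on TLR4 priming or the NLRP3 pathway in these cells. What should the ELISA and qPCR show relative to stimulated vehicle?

Both readouts should be about the same as stimulated vehicle. At 1 and 5 µM otilonium, secreted IL-1β should be near 100% of that control, and Il1b and Tnf should show fold changes near 1, with no consistent dose trend across the four mice. All stimulated groups should be well above the unstimulated control.

Paclitaxel activates mouse TLR4, inducing Il1b and Tnf transcription and building up pro-IL-1β. ATP then opens P2X7 channels, and the resulting potassium loss activates NLRP3 and caspase-1, releasing mature IL-1β. If otilonium affects neither stage, both transcription and secretion should proceed normally.

Could a day of exposure lower output simply by damaging the cells? Otilonium is a positively charged amphiphile and can disrupt membranes at high enough concentrations. However, that is mainly a concern at roughly tens of micromolar and above. Your doses are lower, and protein binding in 10% FBS should reduce the free concentration further. Substantial cell loss is therefore unlikely, and a loss of a few percent would disappear within ordinary ELISA variation, while normalising to β-actin corrects the transcripts for cell number.

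Absolute responses will vary between marrow preparations, so compare each treated culture with the stimulated vehicle from the same mouse. Those paired ratios should cluster around 1 for all three measurements.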